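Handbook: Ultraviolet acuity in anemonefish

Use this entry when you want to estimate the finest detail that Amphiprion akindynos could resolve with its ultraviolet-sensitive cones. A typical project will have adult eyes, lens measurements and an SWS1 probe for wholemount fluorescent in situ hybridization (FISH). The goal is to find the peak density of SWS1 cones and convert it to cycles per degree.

1. Reserve fixed retinas that will never be hybridized. This matters most, because FISH generally returns lower densities and less repeatable maps in this species, which would make vision look coarser. How much lower remains unmeasured, as the evidence is qualitative.

2. Apply the SWS1 probe to other retinas to verify cell identity. It labels all single cones, so their shape can stand in for the label.

3. Map single cones by morphology in the reserved retinas, sampling more finely around the densest area so that you do not miss a narrow peak. Record that peak, D, in cells per square millimetre.

4. Estimate focal length, f, as 2.55 times the lens radius in millimetres. You need it to turn retinal distance into visual angle.

5. For a square mosaic, calculate cycles per degree as (πf/180) × √D/2. Treat this as an upper limit, since optical blur and neural pooling can reduce resolution.

6. Repeat across several fish to capture individual differences, and report the acuity calculated from the unhybridized peaks.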